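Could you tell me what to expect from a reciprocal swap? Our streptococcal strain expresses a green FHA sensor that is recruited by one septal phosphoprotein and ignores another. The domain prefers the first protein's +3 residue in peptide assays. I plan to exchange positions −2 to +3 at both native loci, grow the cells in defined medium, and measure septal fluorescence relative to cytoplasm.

You are carrying a preference measured on fragments over to intact proteins in a cell. Fragments leave out the rest of the binding partner, and also how much of it is within reach. Either can outweigh the preference, and that is probably why transplanted motifs can fail to take a binder with them.

Here, expect the first protein to keep recruiting, though less strongly, and the second to gain nothing detectable, even with both phosphorylated. The evidence is thin, but it gives no reason to promise a switch. The danger is reading a dimmer septum as weak binding to the new protein.

Neither the +3 residue nor its immediate neighbours fix an FHA sensor's target by themselves, so treat your swap as a diagnostic. Confirm phosphorylation of both chimeras, then change each threonine to alanine to identify the source of the signal. Use AlphaFold3 to model both full phosphoproteins with the domain, comparing interfaces and predicted aligned errors, as overall confidence may be similar. Alter about two residues of a target-specific contact on each side, separately and together. A real contact should weaken the signal without changing phosphorylation or sensor abundance, or producing aggregates. Finally, compare domains with different preferences. If they all choose the first protein, suspect that it supplies most of the accessible phosphothreonine.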